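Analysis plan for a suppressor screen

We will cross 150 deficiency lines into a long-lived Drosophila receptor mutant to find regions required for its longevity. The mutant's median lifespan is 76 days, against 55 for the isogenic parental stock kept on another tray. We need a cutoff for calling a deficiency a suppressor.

No cutoff will be set until the gap survives virus testing. Silent Nora virus infection is common, and an infected control may create a 30–60% advantage, though that estimate is tentative. Our 55-day baseline could be unhealthy, and infected deficiency lines could mimic suppressors.

We will screen aged flies from every stock by RT-qPCR. Any positive means treating all lines' embryos with 3% bleach for three minutes, rinsing twice, and recolonizing without untested feces. We will retest descendants and each cohort for reinfection, then base the cutoff on whatever gap remains.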